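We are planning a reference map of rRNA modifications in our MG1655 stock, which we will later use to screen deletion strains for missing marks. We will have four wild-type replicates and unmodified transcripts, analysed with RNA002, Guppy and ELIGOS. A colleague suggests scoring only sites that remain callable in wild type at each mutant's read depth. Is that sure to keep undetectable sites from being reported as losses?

Yes, it excludes sites your pipeline cannot see. That matters, because in wild-type E. coli, for one strain at least, this pipeline calls m6A2030 but misses m6A1618, the three m5C sites and m4Cm1402. Labs disagree on the pattern, so use your own replicates. Downsample each to the mutant's depth, with a minimum of 20 reads, and test it separately against the transcripts. Require a call in all four that no neighbour within 10 nucleotides explains. Passing makes a mutant's blank a candidate loss. Mark failing sites undetermined on the map, and confirm every candidate with a second assay.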